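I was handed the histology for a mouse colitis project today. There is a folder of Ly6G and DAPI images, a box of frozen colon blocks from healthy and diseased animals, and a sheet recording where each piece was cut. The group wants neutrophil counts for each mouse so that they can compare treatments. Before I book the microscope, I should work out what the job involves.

My first thought is to threshold Ly6G and count, but which cells would I be counting? In the distal colon, absorptive epithelial cells express Ly6G strongly, inflamed or not. Proximally there is little or none. In a distal image, most of my positives might be colonocytes.

A clean isotype control would not help, because the antigen really is there. Nor can I subtract the healthy value, since inflammation may expand that population and ulcers remove it. A mouse whose lining survived could come out looking worst.

So above all I need a separate neutrophil marker and a way to rule out epithelium.

1. I will stain new sections for neutrophil elastase, E-cadherin and DAPI. Myeloperoxidase is my fallback, though it picks up some monocytes. I won't trust S100A8 or lipocalin-2 alone, as inflamed epithelium can make both.
2. I will try the panel on healthy proximal, healthy distal and inflamed tissue, with Ly6G in a spare channel. The evidence is mostly from frozen tissue and RNA of female BALB/c mice, so I want to see what our clone and fixation show.
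3. I will use the sheet to pick blocks cut equally far from the anus.
4. I will classify epithelium first, count only cells with elastase and without E-cadherin, and check a subset for ring-shaped or lobed nuclei.
5. I will score crypt abscesses and intraepithelial neutrophils myself, because adjacent signals overlap. If the blocks prove unusable, I will limit automated Ly6G counts to lamina propria and submucosa.
6. I will divide each mouse's total by the length of muscularis mucosae I examined, as oedema makes area misleading.

This workflow has not been benchmarked, so my check is that healthy distal colon comes out close to zero. If the overlay shows continuous rows along the surface or crypts, I am probably still counting colonocytes. Any legend showing that Ly6G pattern should attribute it to them.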